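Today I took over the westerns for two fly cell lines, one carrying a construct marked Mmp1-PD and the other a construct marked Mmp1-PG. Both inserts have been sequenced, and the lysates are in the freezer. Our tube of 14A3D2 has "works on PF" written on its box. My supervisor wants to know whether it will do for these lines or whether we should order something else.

I must translate both inserts and compare them with the antibody's whole immunogen before ordering anything. Going by the box would rule out both lines, yet PD, PF and PG are three names for one protein. If my translations match it, both contain the immunogen and should give signal.

I will carry the alignment right through the tail. Although this antibody is nominally anti-hemopexin, its likely epitope sits just beyond that domain, in a stretch that only some isoforms have. Finding the domain intact would therefore not settle my question.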